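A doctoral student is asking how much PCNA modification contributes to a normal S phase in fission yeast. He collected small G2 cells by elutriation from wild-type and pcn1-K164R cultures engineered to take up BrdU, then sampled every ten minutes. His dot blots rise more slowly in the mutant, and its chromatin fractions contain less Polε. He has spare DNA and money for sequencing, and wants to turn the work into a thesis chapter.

Make rad18Δ the main strain, and describe K164R for now as a probably hypomorphic allele that impairs replication.

The reason follows from what generates the signal. Schematically, the K164R defect equals the effect of lost modification plus the effect of changing the protein. Deleting a ligase leaves the protein intact. Removing the ubiquitin ligase Rad18 hardly slows bulk progression, and removing Rad18 or the SUMO ligase Pli1 does not detectably reduce bound Polε. The second term therefore probably dominates both observations.

1. Run wild type, rad18Δ, pli1Δ, K164R and rad18Δ K164R, scoring entry separately from progression. Results vary between labs, so verify the pattern here.
2. Assign to ubiquitylation only defects shared by rad18Δ and K164R and no worse in the double, such as slightly late entry. Treat those unique to K164R as allele effects.
3. A dot blot sums over the genome and can hide local delays, so use it as a clock: G = current signal / signal after replication finishes.
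4. Sequence BrdU immunoprecipitates. In bins of about 300 bp, divide depth-normalised counts by unreplicated input to obtain E.
5. Depth normalisation divides out total synthesis, so E is proportional to b × f / G, where f is the fraction replicated and b is the bin's recovery bias. At completion f and G equal one, leaving only the bias. Hence f = G × E / E(final).
6. Fit f against G with a cumulative normal curve and compare strains at 0.25, 0.5 and 0.75. Expect late inter-origin regions, but not early origins, to lag in rad18Δ.
7. Check origin usage in hydroxyurea. Look for reduced chromatin PCNA in late S phase and more S1-sensitive gaps. Assay ubiquitylation in denaturing extracts, since native ones lose it.

Present PCNA retention for Okazaki fragment completion as a model, and note that single deletions cannot exclude redundant modifications.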